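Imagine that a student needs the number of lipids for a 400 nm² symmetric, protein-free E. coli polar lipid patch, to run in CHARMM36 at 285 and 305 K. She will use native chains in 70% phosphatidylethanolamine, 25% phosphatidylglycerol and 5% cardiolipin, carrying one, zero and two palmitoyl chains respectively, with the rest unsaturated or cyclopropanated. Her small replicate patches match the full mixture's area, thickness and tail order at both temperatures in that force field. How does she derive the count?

A flat bilayer at zero tension settles at a mean box area A. Each leaflet covers that area, so with M lipids per leaflet, the area per lipid is a = A/M. A 400 nm² patch therefore needs 400/a lipids in each leaflet, with a in nm².

The count represents the full mixture only if a does, and a depends on the chains. Weighting each lipid by its mole fraction gives 0.70 + 0.10 = 0.80 saturated chains out of 1.40 + 0.50 + 0.20 = 2.10. Her saturated fraction is thus 38%, close to the usual target of 37%.

Even at that fraction, a native reduction can be slightly too ordered, mainly in the cold, lowering a and raising the count. Experience differs across labs, so one compares with the full mixture at the lowest working temperature and tries 18:1 Δ9 for Δ11 if excess order appears.

Her replicates already agree at 285 and 305 K, leaving nothing to correct. She should keep the native chains and build each leaflet from 400/a lipids, using each temperature's a and rounding to her 70:25:5 ratio.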